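A biochemist whose two purified proteins won't bind on a sensor chip naturally assumes that they aren't partners. Yet if one is a dimer, the contact surface may lie between its subunits. Split it with a brief acid pulse, and binding can appear.

A neuroanatomist can be similarly misled. In fixed brain, antibody against the reporter GFP can light up neurons and barely mark astrocytes that also make it. Heating the sections brings those cells out, probably by uncovering sites that fixation hid. Both people have probably read an unreachable site as a missing one.

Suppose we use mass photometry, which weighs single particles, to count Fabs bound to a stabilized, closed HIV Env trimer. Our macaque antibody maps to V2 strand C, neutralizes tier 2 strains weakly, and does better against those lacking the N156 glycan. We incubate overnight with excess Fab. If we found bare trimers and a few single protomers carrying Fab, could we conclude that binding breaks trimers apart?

Again we are judging from one site in a packed structure, and a covered site gives no signal however many copies there are. Neighbouring protomers could be obstructing it, like the dimer's second subunit, while stray protomers bind freely and reassure us, like the bright neurons. We would underestimate binding to assembled Env and blame the antibody for debris that it merely found.

So no, we couldn't. This Fab may need an occluded-open trimer, whose protomers rotate outward but stay together. The evidence comes from electron microscopy of a few Fabs, so on our instrument it is a suspicion to test.

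We can't borrow the acid or the heat, because we need the assembly whole. Better neutralization without N156 points to a gentler route: make an N156Q trimer, keeping N160 and the other stabilization. Some N156 mutants bind the purification antibody PGT145 poorly and form more non-native particles, so check that binding before using the column, and confirm intact trimers by EM before adding Fab. Then weigh mutant and parent complexes side by side. If access was the obstacle, the mutant should give peaks at the mass of a trimer plus Fabs.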